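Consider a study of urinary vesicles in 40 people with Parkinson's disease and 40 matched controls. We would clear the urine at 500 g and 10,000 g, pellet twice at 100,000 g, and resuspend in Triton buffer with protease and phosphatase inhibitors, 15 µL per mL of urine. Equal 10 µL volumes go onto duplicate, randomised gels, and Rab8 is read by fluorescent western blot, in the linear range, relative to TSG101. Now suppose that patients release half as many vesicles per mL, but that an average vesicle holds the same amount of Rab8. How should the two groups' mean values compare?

Your resuspension volume scales with urine volume, so each 10 µL lane represents about 0.67 mL of urine, and differences in vesicle concentration carry through to the gel. Patient lanes would contain half as many vesicles and therefore half as much Rab8. TSG101 travels in vesicles too, so its signal should also halve.

The main question is whether TSG101 per vesicle varies too much between people to serve as a denominator. It will vary somewhat, since urine contains vesicles from several cell types and not all carry it. However, variation shared by both groups widens their spread without systematically separating their means. To mimic a twofold rise in Rab8, patient vesicles would need to carry about half as much TSG101. Releasing fewer vesicles does not itself imply that, and nothing you describe suggests such a change in composition.

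Recovery could also differ, for example if uromodulin traps vesicles that are then discarded at 10,000 g. That loss removes Rab8 and TSG101 together, so it should largely cancel unless it strongly favours one vesicle subtype in one group. The weaker patient bands remain usable because you are reading in the linear range.

I would expect mean Rab8/TSG101 to be about the same in both groups, giving a patient-to-control ratio near 1. The raw Rab8 and TSG101 signals should each be about 50% of control. Report those alongside the ratio, because normalisation will remove the difference in vesicle concentration.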